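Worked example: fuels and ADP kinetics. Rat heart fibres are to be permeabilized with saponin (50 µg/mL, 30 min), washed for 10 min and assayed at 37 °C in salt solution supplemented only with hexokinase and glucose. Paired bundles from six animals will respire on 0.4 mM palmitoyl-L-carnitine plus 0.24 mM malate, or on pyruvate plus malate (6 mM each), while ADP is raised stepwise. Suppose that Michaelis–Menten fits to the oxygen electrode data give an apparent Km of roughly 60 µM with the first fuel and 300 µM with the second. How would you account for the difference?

I start with what this method relies on. Saponin opens the cholesterol-rich sarcolemma while sparing mitochondria, and the high Km of heart fibres depends partly on an intact outer membrane restricting ADP entry. The 300 µM with pyruvate fits that picture, but do the other bundles still have that barrier?

Palmitoyl-L-carnitine is a detergent, normally supplied at roughly 10–50 µM with albumin to bind it. Here I have 400 µM and no albumin. That is well into the range where it forms micelles and disrupts membranes, and a few milligrams of fibre cannot dilute it harmlessly into their lipids. I would expect outer membrane damage, probably with cytochrome c loss and uncoupling. Easier ADP access would move the Km towards the tens of micromolar typical of isolated mitochondria, enough to explain the whole difference.

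I also wonder about flux, since slower respiration makes ADP gradients shallower and lowers the apparent Km. That could contribute, especially if damage depresses the maximal rate, so I would compare those rates.

My likeliest explanation is therefore detergent damage, and I would not attribute the 60 µM to fatty acid oxidation, although a real fuel effect could be hidden underneath. I would repeat with about 20 µM palmitoylcarnitine and 2 mg/mL fatty-acid-free albumin, including albumin in both groups. At both doses I would check stimulation by cytochrome c and leak respiration after carboxyatractyloside. Only a low Km persisting in intact, coupled fibres would support an effect of the fuel itself.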